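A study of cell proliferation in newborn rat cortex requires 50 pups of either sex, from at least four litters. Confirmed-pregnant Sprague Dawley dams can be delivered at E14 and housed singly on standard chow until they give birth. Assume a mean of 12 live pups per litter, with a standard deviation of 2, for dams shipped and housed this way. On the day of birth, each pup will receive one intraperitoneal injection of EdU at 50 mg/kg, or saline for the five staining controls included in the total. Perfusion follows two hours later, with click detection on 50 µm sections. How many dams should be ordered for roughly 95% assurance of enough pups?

Four dams would give 48 pups on average, already below the 50 required. Treating litters as independent, the standard deviation of their total is 2 times the square root of four, or 4 pups. The chance of reaching 50 is then only about 35%.

Five dams give a mean of 60 with a standard deviation of about 4.5. A shortfall means 49 or fewer, and that boundary lies about 2.3 standard deviations below the mean, giving roughly 99% assurance under a normal approximation. Five litters also satisfy the requirement for at least four.

Should there be an allowance for dams that produce nothing? That would matter with animals that were merely time-mated, but these are confirmed pregnant, and the stated yield counts live pups under the same shipping and housing conditions. Loss of a whole litter remains a small risk. If it occurred in an additional one or two percent of dams, assurance would be about 93 to 96%, still near the requested level, and nothing given suggests a higher rate.

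Does the procedure consume the surplus of about ten pups? Either sex is usable, and the five saline controls are already included. Pups are perfused two hours after injection on their day of birth, so there is little time for maternal rejection, and mortality over the following days is irrelevant. An occasional leaking injection or poor perfusion would usually be covered by the spare animals.

Could labelling fail broadly enough to require more? A 6 g pup receives about 0.3 mg of EdU at this conventional dose. Absorption and incorporation are fast relative to two hours, while toxicity affecting later cell cycles has little time to appear. The small click reagents can readily penetrate permeabilized 50 µm sections, so detection gives no reason to increase the numbers.

A sixth dam would raise the expected surplus to 22 pups in pursuit of more assurance than was requested. Order five confirmed-pregnant dams.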